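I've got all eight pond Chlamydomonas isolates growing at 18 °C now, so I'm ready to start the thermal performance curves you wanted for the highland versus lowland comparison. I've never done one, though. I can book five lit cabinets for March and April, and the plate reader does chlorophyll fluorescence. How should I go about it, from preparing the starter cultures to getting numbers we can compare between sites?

I'd measure exponential growth rates at ten temperatures, using two rounds of five cabinets: 8, 16, 24, 30 and 36 °C, then 12, 20, 27, 33 and 39 °C. Repeat in April with temperatures reassigned among cabinets and rounds, adjusting the range so every isolate has at least two points above its optimum.

Grow starters in one medium under matched light, around 100 µmol photons/m²/s, with the same day length. Acclimate them for three days at each test temperature, keeping them exponential. For potentially lethal temperatures, use starters from the nearest tolerable one.

Inoculate four randomized 200 µL wells per isolate at about 10,000 cells/mL. Include medium blanks, fill edge wells with water against evaporation, and log the temperature beside the plates. Read fluorescence (about 440 nm excitation, 680 nm emission) twice daily for four days, or daily for ten in the cold. Mix first, and keep gain and reading times fixed. A trial plate now will show which gain avoids saturation.

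Warm cultures can start fast and then fade, inflating the optimum and upper limit. Yours may not, so check while the cold plates finish: carry cultures near and above the optimum through three passages, diluting to the starting density while still exponential. If rates keep falling, report that growth separately as transient and leave it out of the fit.

Growth rate is the slope of the natural log of blank-corrected fluorescence against time, over the straight portion. Fit each isolate's curve with rTPC in R to extract optimum, peak rate and breadth, keeping the zero-growth results. Compare highland and lowland using ponds as replicates, averaging isolates from the same pond, since wells only measure technical variation.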